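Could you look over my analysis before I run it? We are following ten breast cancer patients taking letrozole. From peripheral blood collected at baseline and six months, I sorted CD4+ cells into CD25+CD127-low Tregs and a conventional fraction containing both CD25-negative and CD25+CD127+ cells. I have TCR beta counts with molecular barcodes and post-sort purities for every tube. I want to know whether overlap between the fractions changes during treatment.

Clone counts arise because dividing T cells pass their receptor to their descendants, which the sorter then distributes by surface phenotype. Measured overlap therefore depends on what each gate collects. In breast tumor tissue, CD25+CD127+ cells can be Treg-like and clonally related to Tregs, so putting them in the conventional fraction can exaggerate sharing. You sampled peripheral blood, where they are mostly conventional memory or activated cells. Your two fractions are appropriate.

1. Collapse reads by molecular barcode and define clonotypes identically across tubes.
2. Downsample each patient's four tubes to a common molecule count, then convert counts to frequencies.
3. At each visit, calculate Morisita–Horn similarity as 2Σpq / (Σp² + Σq²), where p and q are each clone's frequencies in the two fractions.
4. Review lopsided shared clones against your purities. Contamination of 1–3% can carry a dominant clone into the other tube.
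5. Plot each patient's two values and compare visits with a paired test, such as the Wilcoxon signed-rank test. Check that any change does not simply follow sort purity.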